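Dear student,

A mouse geneticist naturally assumes that waiting longer after inducing a deletion gives a cleaner knockout. But sperm precursors can lose an essential protein within days and then die, leaving mostly cells with the gene intact. Patience makes the deletion look weaker. More generally, a system keeps changing after we disturb it, and can erase the evidence.

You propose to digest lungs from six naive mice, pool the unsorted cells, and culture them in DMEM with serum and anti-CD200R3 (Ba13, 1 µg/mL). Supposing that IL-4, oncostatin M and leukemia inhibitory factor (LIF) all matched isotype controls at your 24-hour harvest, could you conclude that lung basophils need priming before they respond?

Like the geneticist, you would be relying on one late sample, which cannot distinguish "never happened" from "already over". Your antibody is the disturbance, and your day-old medium is the leftover tissue. LIF can indeed be elevated at 3 hours but not at 24, though nothing establishes cell loss as the reason. You could call responsive cells unresponsive.

Timing would not explain flat IL-4 and oncostatin M, however, because both stay elevated after effective stimulation. For those, suspect Ba13. At your dose it can inexplicably fail to induce any of the three, while anti-FcεRIα (MAR-1) induces them all in naive, unprimed digests.

So the conclusion would not follow. Findings vary between labs, and you should test MAR-1 beside Ba13, each at 1 µg/mL on a million cells, with matched isotypes. Collect at 3 hours, when background is lower. If MAR-1 raises IL-4, your preparation can respond without priming.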